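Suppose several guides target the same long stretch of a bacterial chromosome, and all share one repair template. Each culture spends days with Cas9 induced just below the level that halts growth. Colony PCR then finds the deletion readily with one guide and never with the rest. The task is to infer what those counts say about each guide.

Every count was obtained at a dose chosen to keep cells dividing. Write the yield of mutants as cells exposed × probability of cutting × probability of correct repair × probability of recovery. The cutting term depends on Cas9 abundance as well as on the guide. Finding nothing among n colonies thus means only that the frequency is below roughly 3/n at that dose.

Now notice that no term demands days of growth in inducer. Recovery can happen afterward, so a short exposure lets you raise cutting with a dose that would be intolerable if sustained.

Accordingly, grow cells uninduced, wash them, and apply around five times the growth-halting concentration for one doubling time. Stay within the tolerance of the parent lacking Cas9, and omit selection for markers lost during repair. Spread on plates lacking inducer, then screen 3/p colonies for a frequency p.

This reasoning fails if repair is limiting, the promoter is saturated, or the inducer is itself poisonous. Direct evidence is sparse, so check survival and deletion frequency against mild and uninduced controls.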